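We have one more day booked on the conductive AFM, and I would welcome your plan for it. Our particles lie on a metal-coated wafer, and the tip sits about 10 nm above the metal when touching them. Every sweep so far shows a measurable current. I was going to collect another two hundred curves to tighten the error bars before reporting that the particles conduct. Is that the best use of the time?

Spend the day measuring known insulating and conducting particles, such as vaterite and gold, over a range of heights with your usual wafer, tip type and settings. Plot low-bias slope against measured tip height. Trust your sample's slopes only above the point where the insulator's signal vanishes and the conductor's persists.

Extra repeats cannot exclude leakage, which can masquerade as conduction out to some 20 nm. Labs differ here, and your limit could be much lower, which is why you must check. If 10 nm falls below it, report the current as inconclusive.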